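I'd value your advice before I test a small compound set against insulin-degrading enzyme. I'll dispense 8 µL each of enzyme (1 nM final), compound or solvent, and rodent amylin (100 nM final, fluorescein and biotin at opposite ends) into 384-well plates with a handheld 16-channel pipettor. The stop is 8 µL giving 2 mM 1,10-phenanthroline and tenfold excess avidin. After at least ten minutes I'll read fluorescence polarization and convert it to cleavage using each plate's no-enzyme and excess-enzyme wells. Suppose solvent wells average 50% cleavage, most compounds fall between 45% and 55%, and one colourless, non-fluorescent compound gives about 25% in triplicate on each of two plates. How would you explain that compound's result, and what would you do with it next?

Intact substrate ties fluorescein to avidin and gives high polarization, while cleavage releases a rapidly tumbling fragment. A false hit would therefore need something that keeps polarization high in this compound's wells while leaving the plate controls untouched.

Uneven substrate dispensing is one candidate. Polarization is a ratio, however, and reports the fraction cleaved almost independently of total fluorescence. With substrate below or near its Km, a 10% concentration error changes that fraction little, and tenfold excess avidin still captures all the biotin. Enzyme volume or timing errors matter more directly, but would have to cut the exposure to enzyme by more than half in the same compound's six wells. The 45% to 55% spread elsewhere makes that implausible.

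A second candidate is a compound effect on the readout. Colour and fluorescence are excluded, and blocking avidin would lower polarization, mimicking extra cleavage. Precipitate scattering or binding of the fluorescent fragment could raise it, but would have to be substantial against 100 nM fluorescein, and nothing given suggests either. Adding the compound after the stop would readily reveal them.

The remaining possibility is that cleavage really slows for an uninteresting reason, such as zinc chelation, cysteine modification or colloidal sequestration of the enzyme. Plate controls cannot see these, and their likelihood depends on the compound's structure and concentration. They bear on its value as a lead, as with any primary hit, without undermining the measured loss of activity.

The likeliest explanation is that the compound inhibits amylin cleavage by insulin-degrading enzyme. It halves the product formed, corresponding to roughly 60% rate inhibition if digestion is first order. The next step is a concentration series with fresh, verified material at lower conversion to obtain an IC50, including a post-stop addition and a condition with about 0.01% nonionic detergent. Confirmation by HPLC or mass spectrometry with unlabelled amylin should follow, then testing with insulin, since inhibition of this enzyme can be substrate-selective.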